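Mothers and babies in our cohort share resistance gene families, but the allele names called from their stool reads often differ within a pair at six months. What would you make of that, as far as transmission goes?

I wouldn't count it for or against transmission yet. Shared families are common among unrelated people, and allele names from short reads are unreliable. There are three main explanations, in this order:

- The calls differ but the sequences don't. Reads fit several nearly identical references, and low coverage changes the winner. Some entries are even shortened copies of one allele, as OXA-33 and OXA-140 are of OXA-4 in CARD v3.1.4. Align the references behind the conflicting names, merge any partial entry with the full-length allele containing it, and confirm by assembly before naming it. Map both samples to one full-length representative per family and compare bases at positions with at least tenfold coverage.

- Both carry mixtures with different dominant alleles. A minor maternal strain can flourish in the baby, so look for the infant's variants at low frequency in the mother.

- The baby acquired different strains elsewhere, which is quite plausible by six months. Consistent, well-covered differences support this, though they can't exclude earlier transmission followed by replacement.

For a quick check, split one deeply sequenced sample's reads in half and call alleles on each. If the names disagree, the method alone can produce your pattern.

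To test transmission, ask whether true pairs share more rare variants than unrelated mothers and babies at matched depth, then look for shared strains with inStrain or StrainPhlAn. Matching assembled flanking regions strengthens the case, and earlier samples help establish direction. Where coverage is too thin, report family-level sharing and leave transmission unresolved.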